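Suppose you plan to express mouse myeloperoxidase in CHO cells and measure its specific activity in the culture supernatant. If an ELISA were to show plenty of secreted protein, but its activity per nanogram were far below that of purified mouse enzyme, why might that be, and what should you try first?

In HL60 and T47D cultures, hydrogen peroxide irreversibly inactivates secreted human myeloperoxidase, even with serum, while ELISA still counts it. Losses vary by line, and yours may share that cause. Grow cells for 48 hours with and without 0.5 µM catalase, renewing media daily. Add 50 nM to both harvests, immunocapture the enzyme, and wash before assaying. Include catalase medium, alone and enzyme-spiked, to reveal background or carryover. If both cultures stay low, verify the catalase and increase it. A rise shows benefit without proving the mechanism, so then use catalase throughout.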